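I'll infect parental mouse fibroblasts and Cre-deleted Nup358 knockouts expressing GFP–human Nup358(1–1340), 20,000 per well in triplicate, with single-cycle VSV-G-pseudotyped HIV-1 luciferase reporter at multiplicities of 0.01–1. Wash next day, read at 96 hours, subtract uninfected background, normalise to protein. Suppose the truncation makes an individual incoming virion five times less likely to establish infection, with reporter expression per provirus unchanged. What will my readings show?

The dose range matters here, because some capsid-dependent blocks can be saturated. With enough incoming cores, a limiting restriction factor is used up and later virions get through, which could make the truncated line look normal. That generally takes a heavy particle load, however, and my series runs from one infectious unit per cell down to one per hundred cells. Even allowing for noninfectious particles, the lower doses are far from that regime. Loss of a helpful part of Nup358 also need not create anything saturable. At most I might see slight narrowing at the top dose, which would not hide the defect across the series.

Luciferase also sums expression from all proviruses, so it keeps rising when a cell is infected more than once, whereas the percentage of infected cells would begin to plateau. The virus is single-cycle, so there is no spread over 96 hours to amplify or erase the difference. With expression per provirus unchanged, the background-subtracted signal per unit protein will track successful infections per cell.

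Both lines should therefore give signals roughly proportional to dose, with the Nup358(1–1340) cells at about 20% of parental at each matched dose. On log–log axes, I will see two approximately parallel lines about 0.7 log units apart, with the most scatter at the lowest dose. The truncated line will need about five times as much virus to match a parental reading.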